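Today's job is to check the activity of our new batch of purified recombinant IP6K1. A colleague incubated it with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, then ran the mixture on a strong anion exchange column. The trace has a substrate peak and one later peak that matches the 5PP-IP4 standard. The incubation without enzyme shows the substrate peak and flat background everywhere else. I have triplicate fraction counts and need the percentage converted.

Can I count the whole product peak as 5PP-IP4? I would hesitate with an extract of inositol-labeled cells. Cells spread the label over many compounds, and an unidentified one appears to elute at this position even after every IP6K is gone. There I would need a complete knockout to estimate the kinase-dependent share.

This tube received one purified labeled substrate and one purified enzyme, and the incubation without enzyme is flat where the product elutes. There is no cellular metabolism to supply a second labeled species, so ordinary integration is right.

I will subtract counter background from each fraction and sum the substrate and product peaks. Percentage conversion is 100 times the product counts, divided by substrate plus product counts. I will calculate that for each replicate and report the mean and spread. Multiplying the converted fraction by the starting amount of substrate gives the amount of 5PP-IP4 made. The whole peak goes into the batch record as product, with no further correction.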